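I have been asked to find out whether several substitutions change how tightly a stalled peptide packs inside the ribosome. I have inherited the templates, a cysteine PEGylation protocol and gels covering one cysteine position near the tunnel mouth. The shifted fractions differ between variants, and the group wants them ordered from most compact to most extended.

My instinct is to call the faintest shift the most buried. But what would each variant give if its cysteine were fully outside? I don't know, and that ceiling varies. An extended chain can top out near a quarter while a compact one approaches half. Sorting these gels could put them backwards. Flipping the order won't help, since compact chains can have low ceilings too.

What I need is the number of residues each ribosome hides. I will place single cysteines 20, 25, 30, 35, 40 and 45 residues from the P site and label all complexes identically. After subtracting background, I will divide shifted signal by shifted plus unshifted signal. Every curve must show a floor and a plateau, or I will add positions.

Then I will scale each curve to its own plateau and record the interval containing the halfway point. More hidden residues means tighter packing. I also need compact and extended references, plus RNase release to confirm that hidden cysteines can react. Until then, these gels report only accessibility.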